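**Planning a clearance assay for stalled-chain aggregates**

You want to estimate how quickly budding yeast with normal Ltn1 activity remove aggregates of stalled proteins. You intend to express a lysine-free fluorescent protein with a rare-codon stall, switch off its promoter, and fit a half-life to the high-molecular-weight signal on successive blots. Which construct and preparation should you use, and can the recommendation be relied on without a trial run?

**Risk:** There may be no starting signal to fit. Lysine-free GFP stalled at rare arginine codons is CAT-tailed but shows no aggregates in plain extracts. Tail disappearance would not measure aggregate clearance.

**Action:** Try three N-terminal HA copies on a lysine-free Protein A ZZ domain, followed by a hammerhead ribozyme and in-frame GFP. Allow no junction lysines or intervening stop. Keep the design whole, because the decisive feature is unknown. Proteasome inhibition with immunoprecipitation reveals GFP aggregates, but these need not represent uninhibited cells.

**What needs no trial:** You can adopt the handling now. Clear for five minutes at 1,000 g, since aggregates pellet at 16,000 g, then boil in SDS and blot up to the wells. An ordinary stalling reporter in ltn1Δ cells is a dependable positive control.

**What needs one:** The Protein A smear rests on limited evidence and migration alone. Pilot it under your promoter, beside lysine-containing and stop-before-stall versions, in wild-type and rqc2Δ cells.

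**Decision:** Fit half-lives only after time-zero samples show an RQC2-dependent smear near the wells.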